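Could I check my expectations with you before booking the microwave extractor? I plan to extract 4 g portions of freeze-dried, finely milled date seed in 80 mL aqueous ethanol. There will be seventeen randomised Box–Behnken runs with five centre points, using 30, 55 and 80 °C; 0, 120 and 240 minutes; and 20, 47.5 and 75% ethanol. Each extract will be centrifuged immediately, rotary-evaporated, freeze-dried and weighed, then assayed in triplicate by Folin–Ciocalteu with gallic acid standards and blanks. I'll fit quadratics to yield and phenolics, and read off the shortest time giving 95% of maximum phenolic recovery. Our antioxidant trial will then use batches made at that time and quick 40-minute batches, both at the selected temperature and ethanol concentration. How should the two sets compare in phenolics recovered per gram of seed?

On the face of it, the model's time should give 95% of maximum recovery, and 40 minutes noticeably less. But can a quadratic follow this time course? Finely milled seed in warm aqueous ethanol should release most of its extractable phenolics within minutes to tens of minutes, then level off. Your design would see one low level at zero and two similar ones at 120 and 240 minutes.

A parabola through those points peaks near 180 minutes and reaches 95% at roughly 120 to 140, whether the real plateau began at ten minutes or a hundred. So the selected time mostly reflects your spacing, and the fit will underpredict recovery at 40 minutes. Centre replicates won't reveal this, since nothing samples the rise.

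I'd therefore expect about the same phenolics per gram from both sets, with the quick batches perhaps slightly lower. Before booking long runs, measure recovery at 5, 10, 20, 40 and 120 minutes at your chosen temperature and ethanol concentration, and take the time from that curve.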